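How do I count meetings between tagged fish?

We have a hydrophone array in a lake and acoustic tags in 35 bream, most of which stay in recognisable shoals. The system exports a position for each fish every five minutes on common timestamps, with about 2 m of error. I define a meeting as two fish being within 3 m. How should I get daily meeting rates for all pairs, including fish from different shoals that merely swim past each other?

Your first instinct will probably be to smooth each fish's path, sample it finely and trust the new counts. That helps with passing strangers, but shoal-mates can come out with fewer meetings than your export already shows.

Your error is close to your meeting distance. A fitted path need not touch the measured positions, and separate fits know nothing about shoaling. Two fish measured 2 m apart might be placed 4 m apart and stay that way for minutes, because consecutive predictions are highly correlated. For constant companions, the erased meetings can outnumber the discovered ones.

Start by saving the raw meetings per day for each pair. Fit each fish a continuous-time movement model, predict every minute on the same grid, and compare the offsets from measured positions with 3 m.

Score one for simultaneous predictions within 3 m and zero otherwise. Should you also care about lingering scent, multiply the distance score for later visits by exp(−lag/T), where T is the scent's mean lifetime. Treat A following B separately from B following A.

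Next, count a five-minute block once if any minute contains a meeting, and convert to daily rates. Summing minutes would inflate the result. Even this generous rule can lose observed meetings.

Now do the essential check for every pair. Did it appear, disappear, rise or fall relative to raw? Summarise within and between shoals separately, and inspect the modelled gap at each measured meeting. Use the predictions to identify and map rare links, and publish raw rates beside them where shoal-mates lose out.

Finally, try other fits and cutoffs, say 2 and 4 m. I cannot vouch for accuracy in bream, so simulate shoals, add error, thin to five minutes, and count missed and false meetings. Paths forced through your synchronised positions would retain observed meetings, along with their measurement error. A joint shoal model might help, but would need testing.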